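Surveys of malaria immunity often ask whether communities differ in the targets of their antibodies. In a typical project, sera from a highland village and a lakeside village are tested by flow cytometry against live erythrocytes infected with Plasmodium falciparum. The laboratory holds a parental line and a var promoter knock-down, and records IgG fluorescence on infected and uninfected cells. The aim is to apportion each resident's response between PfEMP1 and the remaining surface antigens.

The choice of baseline largely determines the answer. A knock-down is unlikely to be free of PfEMP1, and treating it as such can roughly double the share assigned to other antigens. A matched SBP1 knockout is preferable. Where none is available, proceed as follows.

1. Digest intact knock-down trophozoite-infected cells for 15 minutes at 37 °C with 10 µg/mL TPCK-treated trypsin, then add inhibitor and wash. This concentration ordinarily cleaves PfEMP1, while RIFINs reportedly persist. At 1 mg/mL, RIFINs are lost too.
2. Stain these cells alongside stage-matched, mock-treated parental cells, using serum at 1:10 and including malaria-naive controls.
3. Subtract uninfected-cell geometric mean fluorescence. Retain sera whose parental signal exceeds the naive mean plus three standard deviations, then subtract each preparation's naive mean.
4. From parental signal P and digested knock-down signal T, calculate T/P for other antigens and (P − T)/P for PfEMP1.

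Equivalence to the knockout is not firmly established. Titrate 0, 5 and 10 µg/mL with a few reactive sera to verify that binding levels off. The procedure is unsuitable for trypsin-resistant PfEMP1, including some VAR2CSA types, and does not identify the remaining targets.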